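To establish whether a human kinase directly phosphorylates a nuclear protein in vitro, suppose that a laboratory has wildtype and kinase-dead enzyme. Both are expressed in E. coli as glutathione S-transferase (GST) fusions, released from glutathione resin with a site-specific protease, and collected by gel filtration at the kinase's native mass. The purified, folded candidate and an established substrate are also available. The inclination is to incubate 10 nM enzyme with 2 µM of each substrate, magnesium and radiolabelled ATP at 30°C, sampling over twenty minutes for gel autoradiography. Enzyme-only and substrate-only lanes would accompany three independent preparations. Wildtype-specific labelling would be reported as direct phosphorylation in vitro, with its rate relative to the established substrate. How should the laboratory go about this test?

Could anything other than the human kinase put label on the candidate? A bacterial enzyme might survive purification, but it would have to accompany the fusion on glutathione resin, come off during protease release and then elute at the kinase's native mass. It should also appear in the kinase-dead preparation, which follows the same route. Activity carried in with the candidate would show in the substrate-only lane. With three independent preparations, a contaminant that labels only in wildtype reactions seems remote to me.

Might I mistake autophosphorylation for substrate labelling? That signal would also be specific to wildtype, so it deserves a look. However, 2 µM substrate is a two-hundredfold excess over 10 nM enzyme, and the enzyme-only lane shows both the position and the strength of any kinase band. Even if the proteins migrated together, the extra labelling could be measured.

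Would the conditions force an artificial reaction? GST dimerizes and can alter a kinase's behaviour, but it has been removed, and gel filtration excludes aggregates. The candidate is folded, so it should not offer sites exposed by denaturation. Dilute enzyme and a twenty-minute incubation give little encouragement to promiscuous labelling. Conversely, if bacterial expression left the kinase inactive, the established substrate would reveal that immediately.

Is the rate comparison fair? Both substrates meet the same enzyme at the same concentration and temperature. Phosphorylating a tenth of either at one site takes 200 nM product, or twenty turnovers per enzyme, and the time course will show which points lie in the linear range. The proteins may differ in affinity or number of sites, but those properties belong in a relative rate of phosphate incorporation under stated conditions. Nothing is being claimed about what happens in cells.

I am confident that the design supports the intended claim. The laboratory should run it as proposed and report wildtype-specific labelling as direct phosphorylation in vitro, with its rate relative to the established substrate.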